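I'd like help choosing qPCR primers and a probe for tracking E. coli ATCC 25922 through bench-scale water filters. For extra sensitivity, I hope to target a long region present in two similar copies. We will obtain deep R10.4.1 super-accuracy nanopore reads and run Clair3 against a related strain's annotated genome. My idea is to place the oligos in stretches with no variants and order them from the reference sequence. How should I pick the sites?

First establish the sequence of each copy from reads that extend well into its unique flanks. In this strain, Clair3 misses dozens of real SNPs in a long, variant-dense repeat pair while calling some of their neighbours correctly. A gap between calls could therefore put mismatches under your oligos.

1. For each copy, keep only primary alignments with a substantial stretch in unique flanking DNA. That stretch tells you which copy was read, whereas overall depth does not.
2. Tally their bases along the full copy and compare with nearby single-copy sequence. Accept the reference version only if ample reads cover every position and agree with it just as consistently.
3. If you find another allele, persistent mixtures or too few reads, run Medaka with the model matching your basecaller. It recovers the missed variants in the known pair. An assembly spanning the copy and both flanks can also supply the sequence.
4. Hold the order while either copy is unresolved. Once both are settled, align them to each other and place the primers and probe where your strain's two copies agree.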